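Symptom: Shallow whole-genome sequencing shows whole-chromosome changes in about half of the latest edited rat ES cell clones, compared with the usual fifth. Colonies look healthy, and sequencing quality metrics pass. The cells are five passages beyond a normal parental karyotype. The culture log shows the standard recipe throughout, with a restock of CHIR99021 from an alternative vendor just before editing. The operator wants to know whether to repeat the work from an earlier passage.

Blaming passage number could waste an early vial by putting it into the medium that caused the trouble. A change of CHIR99021 vendor can raise aneuploidy twofold or more within about three passages, even in young, healthy-looking rat ES cultures and at comparable stated purity. Support for this is limited, so confirm the cause before repeating the editing.

1. Obtain the earlier product and keep reserve cells frozen.
2. Divide one unexposed, karyotyped vial between the two products, holding everything else constant for at least three 48-hour passages.
3. Read about 55 G-banded metaphases from each culture, blind. Bulk sequencing averages over cells and can miss assorted chromosome losses.
4. Find the difference in euploid fractions, p_old − p_new, and its 95% margin, 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], where n counts metaphases.
5. Retain the alternative only if euploidy meets your threshold and the interval rules out an unacceptable decrease. Extend the scoring if uncertain.

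If the alternative fails, restart with unexposed cells in the earlier product. Changing the medium back will not repair cells that are already aneuploid.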